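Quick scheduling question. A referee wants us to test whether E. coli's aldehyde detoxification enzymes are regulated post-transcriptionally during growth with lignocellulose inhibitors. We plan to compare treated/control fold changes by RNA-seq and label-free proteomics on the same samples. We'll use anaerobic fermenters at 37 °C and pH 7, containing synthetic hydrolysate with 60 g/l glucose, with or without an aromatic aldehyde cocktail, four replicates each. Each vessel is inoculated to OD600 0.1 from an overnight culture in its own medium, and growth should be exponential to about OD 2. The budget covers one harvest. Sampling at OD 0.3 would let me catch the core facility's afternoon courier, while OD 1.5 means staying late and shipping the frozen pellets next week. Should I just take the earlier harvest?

The referee's test depends on reading a mismatch between RNA and protein fold changes as regulation, so the harvest must avoid creating mismatches for other reasons. Both densities fall within exponential growth, a fermenter should supply enough material at either, and pellets keep well for a week at −80 °C. None of that decides the matter.

The history of the cells is more important. Messenger RNA turns over in minutes, whereas most E. coli proteins are stable and are replaced by dilution. At OD 0.3 the cultures have doubled only about 1.6 times, and roughly a third of their protein could still come from the inoculum. At OD 1.5 they have doubled about 3.9 times, and that share is near 7%.

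Growing each overnight in its own medium helps, because the treated cells have already met the aldehydes. However, those cultures will probably have reached stationary phase and may have detoxified their cocktail, so their enzyme levels cannot be assumed to match exponential growth. As an illustration, if both inocula carried the control level of an enzyme, an eightfold transcriptional induction would appear as about 5.7-fold in protein at OD 0.3, against 7.5-fold at OD 1.5. Such a bias would be shared by all four replicates and could pass for post-transcriptional control.

The opposing risk is that the cells reduce the aldehydes before the later harvest, letting transcripts fall while the enzymes persist. Nothing stated establishes that depletion, so it merits a check, whereas the large inherited fraction at OD 0.3 follows directly from the design. Glucose exhaustion is no concern at 60 g/l.

Stay late, harvest at OD 1.5 and ship next week. Save supernatant at inoculation and harvest, and confirm that aldehydes remained before paying for the analyses. The later harvest is very likely the more defensible one, although the size of any early bias is unknown.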